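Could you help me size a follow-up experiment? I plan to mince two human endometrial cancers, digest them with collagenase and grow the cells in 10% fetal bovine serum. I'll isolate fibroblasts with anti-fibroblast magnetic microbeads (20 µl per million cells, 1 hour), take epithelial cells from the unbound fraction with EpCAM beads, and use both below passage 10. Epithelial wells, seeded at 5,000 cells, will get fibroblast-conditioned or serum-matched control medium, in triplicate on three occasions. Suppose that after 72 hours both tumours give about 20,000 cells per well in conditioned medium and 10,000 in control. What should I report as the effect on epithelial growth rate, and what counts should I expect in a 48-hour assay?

Your counts imply two doublings in conditioned medium and one in control, provided that all 5,000 cells attach and start growing promptly. That starting number deserves a look, because plating losses cancel in the ratio of final counts but not in the ratio of growth rates. If only 4,000 attached in both arms, you would have 2.3 versus 1.3 doublings, a 1.75-fold rate increase. If only half attached, it would be 1.5-fold. Either way, conditioned medium adds one net doubling over 72 hours. Letting cells attach in common medium and counting spare wells when treatment starts will fix the baseline.

Incomplete bead separation could also put fibroblasts in the epithelial wells, where they might respond differently to the two media. However, a 5% contamination is only 250 cells, which would need more than five doublings in three days to supply the extra 10,000. That is implausible. Contamination would have to be substantial, which is unlikely after fibroblast depletion and EpCAM selection unless fibroblasts overgrow during passage. Cytokeratin staining at the passage used would show that. A few epithelial cells in the fibroblast culture are similarly unlikely to dominate its secretions.

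Report an approximately doubled net growth rate, from 0.33 to 0.67 doublings per day, with doubling time falling from 72 to 36 hours, stating that this is calculated from the seeded number. Assuming steady exponential growth, expect roughly 7,900 control cells and 12,600 conditioned-medium cells per well at 48 hours. Size the follow-up for a difference of about 1.6-fold, or 4,700 cells, since the twofold difference in counts takes the full 72 hours to develop. Equal plating losses would lower both counts somewhat while leaving that 1.6-fold ratio intact.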